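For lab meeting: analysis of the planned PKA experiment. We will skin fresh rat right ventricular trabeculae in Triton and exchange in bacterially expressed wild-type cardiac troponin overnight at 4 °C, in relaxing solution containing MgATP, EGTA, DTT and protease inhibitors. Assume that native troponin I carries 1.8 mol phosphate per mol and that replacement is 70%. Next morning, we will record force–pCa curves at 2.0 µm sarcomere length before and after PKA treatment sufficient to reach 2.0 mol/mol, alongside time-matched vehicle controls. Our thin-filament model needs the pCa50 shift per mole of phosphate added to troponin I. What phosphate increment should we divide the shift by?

Bacterial troponin starts out unphosphorylated, so 70% replacement leaves me 0.30 × 1.8 = 0.54 mol/mol, and reaching 2.0 would add 1.46. But the pCa50 shift reflects only what changes between the two curves, so that arithmetic holds only if no phosphate is gained or lost overnight.

Triton removes membranes and most soluble enzymes, but some kinases and phosphatases stay attached to the myofilaments, including anchored PKA. I am giving fresh tissue MgATP and an excellent unphosphorylated substrate for a whole night. EGTA suppresses calcium-dependent kinases but does not stop PKA, and neither do DTT or protease inhibitors. The cold and the lack of added cAMP will slow it, though I cannot assume that slow means negligible over that many hours. Residual phosphatase could move the baseline the other way, and I have no reason to expect the two to cancel.

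The error could be large. If the morning baseline were, say, 1.2 mol/mol, the true increment would be 0.8, and dividing by 1.46 would understate the shift per phosphate by 45%. That small shift would look just like weak coupling between phosphorylation and calcium sensitivity. My vehicle controls correct for rundown, but they share the overnight incubation and would not expose it.

PKA also phosphorylates myosin-binding protein C and titin. With native troponin I so highly phosphorylated, I expect their PKA sites to start largely occupied too, which limits their contribution provided that phosphate survives the night. That qualifies how I attribute the shift, but does not supply the denominator.

Using 1.46 therefore risks a substantial bias whose size I cannot calculate from these numbers. I will freeze matched, exchanged trabeculae after vehicle and after PKA, quantify troponin I phosphorylation on Phos-tag blots, and divide the vehicle-corrected shift by the measured difference. That should be 2.0 minus the actual post-exchange baseline.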